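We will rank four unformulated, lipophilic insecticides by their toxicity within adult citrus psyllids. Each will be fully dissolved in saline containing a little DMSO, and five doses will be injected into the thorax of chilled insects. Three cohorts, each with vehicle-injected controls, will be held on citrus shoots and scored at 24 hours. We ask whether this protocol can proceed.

Bare compounds in a simple carrier prompt me to ask whether anything separates the dose from the animal's interior. Where something does, poor entry can pass for low toxicity. In contact assays on these insects, a dissolved compound may appear inert unless 0.01% Tween-80 accompanies it, probably because it needs help to spread over and cross the waxy surface.

For that to happen, the dose must start outside the cuticle. Here the needle delivers it into the body cavity, so there is no surface to wet or cross, and the stated aim concerns internal toxicity. I recommend proceeding with the proposed vehicle, correcting for control deaths as usual, and reporting the values as injected LD50s.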